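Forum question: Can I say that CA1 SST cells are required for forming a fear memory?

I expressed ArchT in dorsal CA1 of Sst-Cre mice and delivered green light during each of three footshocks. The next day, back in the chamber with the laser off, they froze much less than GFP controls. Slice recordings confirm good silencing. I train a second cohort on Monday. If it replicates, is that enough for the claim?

Best answer: Such data can arise when learning fails, but also when it succeeds. Silencing SST cells disinhibits some pyramidal cells, probably favoring their recruitment into the memory. The chamber alone may barely reactivate them, while renewed silencing can.

On Tuesday, test without shocks in both the training chamber and a distinctly novel one. Counterbalance chamber order, and run your laser-off test afterward. In each chamber, record two minutes off, three on and two off, using the training fibers, wavelength and power. Subtract percent freezing in the first off period from that under light, and compare this change with identically treated GFP mice.

Also check that light alone causes no freezing before conditioning, and include ArchT mice shocked without light.

A reversible rise in either chamber, confined to ArchT mice that had light with their shocks, means a fear memory formed. Poor recall everywhere would support impaired formation or consolidation without proving it. Results differ between labs, and some manipulations may restore freezing only where training happened, so check both chambers yourself.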